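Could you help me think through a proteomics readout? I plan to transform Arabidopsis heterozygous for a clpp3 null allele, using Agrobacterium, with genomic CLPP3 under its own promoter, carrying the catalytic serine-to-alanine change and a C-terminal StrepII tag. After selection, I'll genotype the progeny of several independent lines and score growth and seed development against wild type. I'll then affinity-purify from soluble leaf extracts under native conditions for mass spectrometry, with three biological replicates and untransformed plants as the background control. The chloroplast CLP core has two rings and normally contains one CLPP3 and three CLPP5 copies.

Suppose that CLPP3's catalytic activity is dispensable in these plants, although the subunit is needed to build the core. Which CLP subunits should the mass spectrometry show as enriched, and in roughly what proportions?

The mass spectrometer will report peptides from whatever stays with the tag, so it measures assembly regardless of catalysis. If mutant CLPP3 could not assemble, you would see mainly the bait, perhaps with chaperones, and few other CLP subunits.

Could the tag itself cause that? It would have to disrupt ring contacts substantially, which is unlikely for eight residues at the C-terminus, away from the transit peptide. Your genotyping also tests this, since healthy homozygous null plants carrying the transgene would show that both tag and substitution are tolerated. Only if rescue failed would you need tagged wild-type CLPP3 to separate the causes.

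Endogenous biotinylated proteins and abundant Rubisco may appear in the eluate, but they will also appear in the untransformed control and cannot mimic enrichment of a whole core. Native CLPP3 could compete for assembly in plants retaining a wild-type allele, so use the rescued nulls. With one CLPP3 per core, competition would mainly reduce yield and increase free bait.

You should therefore see the whole core enriched, with essentially normal composition. The ring containing the bait should give CLPP3, CLPP4, CLPP5 and CLPP6 at about 1:2:3:1. The other should give plastid-encoded ClpP1, CLPR1, CLPR2, CLPR3 and CLPR4 at about 3:1:1:1:1. Expect the peripheral CLPT1 and CLPT2 proteins too, while the transiently associated CLPC and CLPD chaperones may be weak or absent, and mitochondrial CLPP2 should not be enriched. Those are molar proportions, which spectral counts or intensities will follow only roughly because peptides differ in detectability. Some excess CLPP3 from unassembled bait, or modest loss of the second ring during washing, would not change that reading.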